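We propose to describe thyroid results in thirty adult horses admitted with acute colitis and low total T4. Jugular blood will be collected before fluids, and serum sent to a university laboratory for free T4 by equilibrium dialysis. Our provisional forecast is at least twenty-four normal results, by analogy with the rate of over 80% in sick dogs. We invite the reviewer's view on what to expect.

The forecast borrows an average from a broader group than the one being recruited. An average can look excellent because one part of the population nearly always passes, while revealing little about the remainder.

In dogs, that dependable part consists of patients with normal total T4. Once they are left out, anything from 41% to 97% of sick euthyroid dogs may have normal dialysis free T4. Findings vary between laboratories without an established explanation, and some see little shortfall. These horses are filtered in just that way, so I suspect that twenty-four could be optimistic, and that a lower count might be mistaken for thyroid failure. The canine range cannot supply an equine number, however.

Please replace the forecast with the university laboratory's own proportion for comparably ill euthyroid horses with low total T4, naming the kit and reference interval. If no such records exist, call the proportion unknown and pilot some eligible sera there, thawed only once. State also that low free T4 during colitis will not be taken as hypothyroidism. Resample survivors after recovery, starting at the two to four weeks after discharge used for dogs, and later for horses that are still unwell.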